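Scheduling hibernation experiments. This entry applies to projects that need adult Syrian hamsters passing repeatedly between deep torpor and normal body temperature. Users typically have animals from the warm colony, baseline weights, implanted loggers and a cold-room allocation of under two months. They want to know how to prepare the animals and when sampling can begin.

1. Obtain approval covering cold plus food restriction, because arousal failure can be lethal. Use another approach if studying spontaneous onset or if underfeeding confounds your outcome.
2. Acclimate singly housed, normally fed animals through day 20 at 5 °C under eight hours of light. Shortcuts jeopardize repeated cycling, probably through underdeveloped brown fat.
3. Target 115–135 g, because hibernation is unreliable above 140 g.
4. Remove cached food, which would mask the shortage. Retain nests and water.
5. Feed 10 g on day 21, 5 g on day 22, then 3 g per day. This step matters most, since scarcity moves onset to about day 31, whereas generous feeding means waiting roughly three months.
6. Pilot either chow or sunflower kernels, tracking weight, onset and arousals. The intended food is uncertain, and only one laboratory underlies these timings.
7. Measure core temperature at least every 90 minutes, since entry alone does not prove cycling.
8. Predefine weight-loss and bout-length thresholds for rewarming and refeeding. Observe torpid animals for five minutes daily, and treat undetectable breathing as a veterinary emergency.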